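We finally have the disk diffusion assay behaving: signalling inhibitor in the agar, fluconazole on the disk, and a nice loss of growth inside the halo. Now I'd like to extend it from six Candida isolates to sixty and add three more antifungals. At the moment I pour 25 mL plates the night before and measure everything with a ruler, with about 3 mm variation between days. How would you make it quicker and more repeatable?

I'd switch to photographing the plates and tighten up the inoculum, which is the likeliest source of your 3 mm variation, along with judging fuzzy edges by eye.

- Keep 25 mL per 90 to 100 mm plate, dispensed on a level surface. Add inhibitor at about 50°C, match the solvent in control plates, and standardise drying time. Keep pouring the night before until you know the inhibitor survives storage.
- Adjust suspensions from 24-hour colonies to 0.5 McFarland with a densitometer. Within 15 minutes, swab both control and inhibitor plates from the same tube, in three directions.
- For four drugs, move to 150 mm plates at the same depth (about 4 mm, or 60 to 70 mL) and use a disk dispenser. Check for overlapping zones with your original six isolates first. Two disks per small plate is the fallback.
- In that pilot, check the inhibitor's compatibility with each new drug, ideally including a hypersensitive strain. If it shrinks a zone or has no effect, try a second inhibitor before ruling out the pathway. For Pkc1, pair terbinafine with staurosporine (less selective, so confirm genetically), because cercosporamide can give a false negative, possibly by inactivating terbinafine.
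- Incubate at 35°C in short stacks and photograph at 24 and 48 hours, with fixed lighting and a scale.
- Measure both zone size and growth inside it, since your effect is loss of tolerance. ImageJ works, or diskImageR gives radius and fraction of growth if you crop around each disk.

Run about twenty isolates per session, each on two separate days, and always include a reference such as C. albicans ATCC 90028. Comparing each isolate with its same-day control will cancel much of the remaining drift.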